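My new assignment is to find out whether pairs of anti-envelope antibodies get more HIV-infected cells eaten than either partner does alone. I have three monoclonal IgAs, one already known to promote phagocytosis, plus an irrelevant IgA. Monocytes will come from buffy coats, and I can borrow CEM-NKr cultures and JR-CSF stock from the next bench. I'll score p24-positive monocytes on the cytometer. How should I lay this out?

The standard move would be to put every pair straight onto infected CEM-NKr cells. The trouble is that primary monocytes can show no antibody-dependent uptake of that line while responding clearly to infected primary CD4+ T cells. I could end up comparing background with background and deciding that combinations don't help. Findings aren't uniform across labs, so my first run will compare the targets.

1. I'll activate CD4+ T cells with phytohemagglutinin for 48 hours, then infect three million with JR-CSF (240 ng p24) for two hours. They'll be ready three to four days later, at 10–40% p24-positive. I'll have infected CEM-NKr ready on the same day.
2. I'll incubate 30,000 of each target for 30 minutes at 37°C with the known active IgA at 0.05–1 µg/mL, matched irrelevant IgA or no antibody.
3. I'll label one batch of monocytes with 0.1 µM CellTracker Deep Red for 20 minutes at 37°C and wash them.
4. Each well gets 90,000 monocytes for three hours at 37°C, since specific uptake takes about two hours to emerge.
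5. After washing, I'll stain surface CD3 to flag attached targets, fix in 4% paraformaldehyde, permeabilize and stain p24.
6. The no-antibody wells set my p24 gate. Specific phagocytosis is the percentage of labeled monocytes positive with test IgA minus the percentage with irrelevant IgA.

If both targets beat background, either will do, and if just one does, I'll take it. If neither does, I'll examine antibody binding and monocyte CD89. If I can't fit in this comparison, I'll go with primary cells.

An active IgA can plateau near 0.5 µg/mL, which could hide a benefit from pairing. I'll therefore compare pairs with single antibodies on the chosen target at equal total concentrations, including doses below the plateau.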